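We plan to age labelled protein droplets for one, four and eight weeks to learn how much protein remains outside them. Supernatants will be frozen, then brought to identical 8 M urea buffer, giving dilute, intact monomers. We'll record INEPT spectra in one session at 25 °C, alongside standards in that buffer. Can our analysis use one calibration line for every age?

One line would fail if samples differed in something besides concentration that raises the signal. That is how an MRI index of water movement beside brain vessels gets inflated in regions with crossing nerve fibres.

Within intact droplets, INEPT can gain intensity and sharpen even after the solid's cross-polarization signal has plateaued, probably because the remaining liquid protein tumbles faster. Accounts differ between laboratories, so people measuring whole droplets should check both curves independently.

That effect needs motion to differ at the time of measurement. Your samples will all contain the same unfolded monomer in the same solvent at the same temperature, so they will tumble alike whatever their age. Go ahead with one line of area against concentration, read every sample from it, and multiply by the dilution factor.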